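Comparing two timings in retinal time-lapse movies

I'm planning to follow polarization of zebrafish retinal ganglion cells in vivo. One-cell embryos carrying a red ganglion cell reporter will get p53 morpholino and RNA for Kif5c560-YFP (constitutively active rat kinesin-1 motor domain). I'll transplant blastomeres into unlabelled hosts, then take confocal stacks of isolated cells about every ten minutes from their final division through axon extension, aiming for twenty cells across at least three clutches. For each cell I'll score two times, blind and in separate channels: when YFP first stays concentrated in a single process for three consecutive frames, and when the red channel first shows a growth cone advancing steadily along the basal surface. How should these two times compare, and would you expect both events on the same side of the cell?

My first question is whether the probe lasts long enough. Ganglion cells begin to be born at roughly 28 hours after fertilisation, so I need YFP through the second day. Injected RNA will have declined considerably, but the protein commonly remains detectable then, and the motor concentrates it into a small tip. Unlabelled host tissue helps the contrast. Excess motor could spill into several processes or disturb growth, so I'd use moderately bright cells that extend normal axons.

Next I set the rates side by side. Kinesin-1 moves at roughly 0.5 to 1 µm per second, so it can cross a process a few tens of micrometres long in about a minute. Going from final division to axon extension takes hours. Transport therefore shouldn't delay the YFP signal appreciably, and ten-minute frames should resolve the sequence. Three consecutive frames span twenty minutes, so I'd assign the event to the first of them and date steady growth cone advance from its first frame too.

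I also wonder whether slow maturation of the red protein could create a false YFP lead. The cell would have to remain too dim to outline until its axon was already growing. The usual ath5-driven reporters switch on around or before the final division, leaving hours for signal to build, so this is unlikely in cells you can follow from that division.

The motor reports a bias in the microtubules of the future axon, which need not wait for elongation. In culture it can wander between neurites, but in the retina the basal lamina supplies a strong directional cue through laminin. I therefore expect stable YFP accumulation to come first, by roughly tens of minutes to a couple of hours, with some cells tied within your time resolution. Both events should be basal, normally in the same process, with YFP remaining in the growth cone as it advances.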